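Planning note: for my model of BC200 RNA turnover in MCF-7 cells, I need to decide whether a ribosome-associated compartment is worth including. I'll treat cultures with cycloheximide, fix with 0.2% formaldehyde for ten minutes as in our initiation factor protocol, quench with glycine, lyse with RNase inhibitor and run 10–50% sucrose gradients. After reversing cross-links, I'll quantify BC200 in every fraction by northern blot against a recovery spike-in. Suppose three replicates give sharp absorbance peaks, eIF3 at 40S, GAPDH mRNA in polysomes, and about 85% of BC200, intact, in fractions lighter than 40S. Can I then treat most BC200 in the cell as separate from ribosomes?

The gradient measures BC200 that remains on ribosomes after lysis, dilution and hours of centrifugation, whereas the model needs the share associated in living cells. Equating the two requires that fixation preserve the relevant contacts.

Several sources of error are already covered. Intact BC200 on the northern blot excludes degradation fragments as the source of the light signal, and the spike-in corrects for unequal recovery among fractions. Sharp peaks and polysomal GAPDH argue against poor separation or wholesale ribosome runoff. Cycloheximide could redistribute initiation complexes, but it is less likely to dislodge most BC200 during a brief treatment.

The harder issue is that the controls are held on ribosomes differently from BC200. GAPDH mRNA is threaded through stalled ribosomes and stays there without fixation. Mammalian eIF3 makes extensive protein contacts with 40S, which favor both native stability and cross-linking. BC200, a small noncoding RNA, might instead attach briefly through partners such as PABP, eIF4A or SRP9/14. Every link in that chain would have to survive, and a mild fixation developed for initiation factors need not secure them all.

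Suppose, for illustration, that 60% of BC200 is associated in the cell and only a quarter of those complexes survive. The gradient would show 15% in ribosomal fractions and 85% intact near the top, with every control looking correct. The same profile would arise from 15% association with perfect retention. Three replicates cannot distinguish these cases because each would suffer the same loss.

The result therefore leaves a real risk of mistaking released BC200 for free BC200, and the compartment should stay provisionally. Before it is dropped, the gradient should be repeated across a formaldehyde series, from none to well above 0.2%, with a nonribosomal small RNA probed to detect indiscriminate cross-linking. A ribosomal share that stays low, with total recovery maintained, would support treating most BC200 as separate, while a selective rise would favor keeping the compartment.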